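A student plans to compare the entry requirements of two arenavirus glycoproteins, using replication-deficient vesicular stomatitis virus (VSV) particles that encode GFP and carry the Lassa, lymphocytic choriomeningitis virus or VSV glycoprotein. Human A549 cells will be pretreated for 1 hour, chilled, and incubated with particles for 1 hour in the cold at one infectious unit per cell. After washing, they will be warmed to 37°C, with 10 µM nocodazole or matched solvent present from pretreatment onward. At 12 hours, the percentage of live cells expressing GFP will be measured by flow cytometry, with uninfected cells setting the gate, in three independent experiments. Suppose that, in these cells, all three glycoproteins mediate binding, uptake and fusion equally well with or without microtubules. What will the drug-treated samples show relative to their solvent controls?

Let's start with what has to happen between fusion and a green cell. The VSV core must transcribe and replicate its genome, and the cell must translate GFP. Nocodazole is present throughout, so we are comparing those steps as well as entry. Would an effect on them cancel? All three particles share the core, so it would largely cancel between glycoproteins, but not between drug and solvent.

We therefore need its size. VSV brings its own polymerase and works in the cytoplasm, with no journey to the nucleus. Losing microtubules can rearrange its replication sites, but gene expression carries on. By 12 hours, infected cells should be far above the gate, so even a severalfold fall in brightness would change the positive percentage very little. These particles cannot spread, so effects on assembly and release don't matter either.

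Next we look at the denominator. At one infectious unit per cell, we expect about 63% infection. In solvent, uninfected cells keep dividing while infected cells largely stop, whereas nocodazole blocks division in both. If the uninfected cells increase by roughly 40%, our control falls to about 55%, making the drug sample look around 15% higher in relative terms. Pulling the other way, infected cells arrested in mitosis may die or detach more readily. These shifts are probably modest and shared by all three particles, although we should collect floating cells with the attached ones and record viability.

So we expect the drug-treated samples to show about the same percentage of GFP-positive cells as their solvent controls for Lassa, lymphocytic choriomeningitis virus and VSV glycoproteins alike. There may be a small common shift or somewhat dimmer GFP, but we should see neither a large inhibition nor a glycoprotein-specific one.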